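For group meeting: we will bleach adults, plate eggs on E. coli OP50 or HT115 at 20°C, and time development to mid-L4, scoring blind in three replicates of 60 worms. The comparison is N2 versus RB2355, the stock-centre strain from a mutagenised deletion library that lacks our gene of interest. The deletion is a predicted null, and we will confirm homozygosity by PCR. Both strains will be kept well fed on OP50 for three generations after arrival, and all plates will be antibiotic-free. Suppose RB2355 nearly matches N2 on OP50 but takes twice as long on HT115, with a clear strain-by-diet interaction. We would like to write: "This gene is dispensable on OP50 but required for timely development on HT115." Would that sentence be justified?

The sentence attributes a diet-dependent delay to one gene, so I need to see what else could produce that interaction. Starvation or shipping history should have faded after three well-fed generations. Antibiotics can't explain it, since none of the plates contain any. Bleach sensitivity should affect a strain on both diets, and a twofold delay scored blind across three replicates is far beyond plausible staging error. I would believe that RB2355 develops slowly on HT115.

But does RB2355 differ from N2 only at this gene? It comes from a mutagenised library, and no outcrossing is mentioned, so I expect many other mutations, potentially hundreds. PCR confirms the deletion without saying anything about those, and three generations of selfing won't remove homozygous passengers.

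Could near-normal growth on OP50 argue against a background effect? It only excludes mutations that slow growth on both foods. OP50 and HT115 differ nutritionally, including in the vitamin B12 they supply, so a second lesion affecting metabolism or feeding could be silent on one and costly on the other. It would give exactly this interaction in every replicate. The deletion being a predicted null doesn't distinguish the two explanations.

I therefore need to separate the deletion from its background. Outcrossing would help, but closely linked mutations could travel with it. An independent CRISPR null made in N2 would share none of those passengers. If it reproduced the delay, the attribution would be convincing, and if it grew normally, I would suspect the RB2355 background.

So the sentence would not yet be justified. For group meeting I would write, "RB2355 develops nearly normally on OP50 but takes twice as long as N2 on HT115," and name the gene as the cause only once an independent null does the same.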